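Do two strong cuts beat one strong and one weak? Yeast geneticists multiply a repeated gene by nicking the DNA on either side. Two powerful nicks can add fewer copies than an unequal pair, perhaps because breaks made together obstruct repair. More generally, maximising the action that starts a process needn't maximise its finished product.

Exercise.

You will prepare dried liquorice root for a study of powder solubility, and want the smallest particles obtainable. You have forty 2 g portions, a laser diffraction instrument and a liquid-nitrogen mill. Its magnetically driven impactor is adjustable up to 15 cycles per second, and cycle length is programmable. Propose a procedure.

Solution. Strike rate takes the place of nick strength, and fineness that of copies gained. Selecting the maximum and adjusting only time could leave you on a coarse plateau, mistaking it for the mill's best. There is no pair to unbalance here, so simply search along the dial.

The analogy can't say where to look. That comes from sparse experience with dried root, which reaches about 15 µm at 10 per second but only about 30 µm at 15, even with extra grinding. Spend the first portions on rates of 8, 10, 12 and 15, each for four 3-minute cycles. Keep the steps small, as missing the optimum by two can enlarge particles by half. Replicate around the finest result, then use the remaining portions to optimise time.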